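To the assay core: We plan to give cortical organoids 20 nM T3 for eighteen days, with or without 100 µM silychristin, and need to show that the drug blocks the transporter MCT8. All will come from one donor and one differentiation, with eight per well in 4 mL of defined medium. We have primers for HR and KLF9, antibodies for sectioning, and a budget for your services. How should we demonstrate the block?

Thank you for the request. Batch variation is the usual anxiety with organoids, but a single differentiation keeps it out of your comparison. What matters more is how far your measurement will sit from the step being inhibited, since those primers would report events well beyond it. A distant response reflects every route into the cell and whatever the tissue does over weeks of treatment, so it need not follow the blocked step.

Here you would naturally look for less HR and KLF9 RNA. Yet on this schedule silychristin can lift both above T3 alone, for reasons nobody has established, and you might declare a working inhibitor a failure. The deiodinase inhibitor iopanoic acid lifts them too, so an increase would not identify a transport block either.

Please send us medium instead. Set up vehicle, T3 alone, T3 with silychristin, T3 with 30 µM iopanoic acid, and T3 without organoids, starting inhibitors 24 hours early. Collect at one fixed interval, 48–72 hours after the last complete change. We will use LC-MS/MS to calculate depletion as 1 − (T3 with organoids / T3 without). Expect silychristin to reduce it clearly, and check size and apoptosis, because lost tissue also consumes less. We will measure 3,3′-T2 and 3′-T1 as well. Reduced depletion with an unchanged T2 / (T2 + T1) would support transport inhibition, whereas iopanoic acid should drive that share much higher.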